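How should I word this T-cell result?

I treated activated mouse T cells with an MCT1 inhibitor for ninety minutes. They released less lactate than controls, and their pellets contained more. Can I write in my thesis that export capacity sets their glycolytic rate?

That wording could mistake a temporary lag, or slight acidification by drug or medium, for an export limit. Track intracellular pH and measure settled output over 16 hours. For permeability, load with lactate, remove it rapidly, and calculate intrinsic buffering capacity × initial pH slope ÷ ([H⁺]in[lactate]in). Your claim needs output falling proportionally with permeability at unchanged intracellular pH.

Reports differ, so verify this yourself. Build-up largely restores export in pancreatic cancer lines, but not reliably in breast or osteosarcoma lines. Test added L-lactate too, since it slows mouse T-cell glycolysis.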